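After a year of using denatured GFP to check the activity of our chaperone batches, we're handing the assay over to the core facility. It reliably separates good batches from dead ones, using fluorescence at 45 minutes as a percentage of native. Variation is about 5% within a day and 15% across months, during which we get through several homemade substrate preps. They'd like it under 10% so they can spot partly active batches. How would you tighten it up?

I'd make one large substrate lot and report every result relative to a reference chaperone on the same plate. With 5% variation within a day, the extra probably comes from substrate preps differing in maturation or aggregation. Misfolded, immature GFP is dark in the native control but may refold and mature during the assay, inflating recovery by a prep-dependent amount. Plot your old results by prep to check: steps between preps implicate the substrate, while scatter or drift within one suggests handling, temperature or storage.

- Let the GFP mature as fully as it will, gel filter it, and store a year's supply as single-use aliquots at −80 °C. Aliquot the reference chaperone likewise.
- Denature an aliquot for each run, fixing the concentration, time and temperature, and use fresh denaturant. Hold refolding at 25 °C.
- Run test, reference, no-chaperone and native wells in triplicate. Subtract spontaneous recovery from both test and reference before taking their ratio.
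- Titrate the chaperone and choose a dose giving about half-maximal assisted recovery. If the signal has levelled off by 45 minutes, read earlier too, since a half-active batch can catch up.
- Chart the reference's recovery as a percentage of native to catch deterioration, and overlap old and new lots for three runs.

Before handover, have the core test blinded samples containing 100%, 75% and 50% of the reference dose on five separate days. Even at 10% variation, a single run can miss a 25% loss, so repeat borderline batches or compare four-point dose curves.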